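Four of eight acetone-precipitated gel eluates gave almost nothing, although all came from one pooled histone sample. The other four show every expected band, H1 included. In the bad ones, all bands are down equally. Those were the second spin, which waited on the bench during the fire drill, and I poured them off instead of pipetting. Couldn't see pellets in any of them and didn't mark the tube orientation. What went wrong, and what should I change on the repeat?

You most likely poured the pellets away. They loosen while standing after a spin, and losing all bands equally fits physical loss better than degradation or selective solubility.

On the repeat, spin with the hinges facing outward at about 16,000 g for 10 to 15 minutes at 4 °C. Immediately pipette off from the opposite side, leaving 10 to 20 µL, and do the same for any wash. If the tubes have to wait, spin them again. Air dry briefly, then redissolve by rinsing down the hinge side, since invisible pellets are normal at these amounts.

Keep the supernatants until you have checked recovery, so you can respin them. If you still have the four bad tubes, try rinsing their walls with SDS sample buffer in case some protein stayed behind.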